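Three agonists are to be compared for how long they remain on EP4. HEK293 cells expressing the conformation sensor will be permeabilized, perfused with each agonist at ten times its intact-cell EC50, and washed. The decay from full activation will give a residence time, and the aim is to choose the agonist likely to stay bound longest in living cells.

A hasty result would assume full activation and could understate live-cell residence times. Residence time is 1/koff, and permeabilization speeds PGE2 washout roughly fourfold while lowering potency about fivefold. Since fractional response is dose/(dose + EC50), your dose then falls short.

Findings vary among labs, so divide each agonist's response at that dose by its saturating response in matched intact and permeabilized cells. If only intact cells reach about 90%, choose doses from full permeabilized-cell curves. Report those residence times as permeabilized-cell values, and choose your agonist after confirming washout in intact cells.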